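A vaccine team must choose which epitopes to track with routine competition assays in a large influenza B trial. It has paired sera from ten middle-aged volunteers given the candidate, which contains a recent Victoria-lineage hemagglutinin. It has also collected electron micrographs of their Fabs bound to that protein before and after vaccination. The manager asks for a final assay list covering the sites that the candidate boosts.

Question 1: Why is it too early to finalize the list?

The images may omit boosted sites, which would then go unmonitored throughout the trial. These adults probably met influenza B decades ago. The candidate can reactivate their memory cells through avidity, even if the resulting Fabs bind it too loosely to last through purification.

Question 2: How should the team build the list?

It should make hemagglutinin trimers resembling the volunteers' earlier exposures, such as strains from the 1970s and late 1980s, which may retain those Fabs. It should image both bleeds on each trimer separately, with equal delays before staining. A site makes the shortlist if it appears or increases on any trimer, including the vaccine's, relative to that trimer's baseline. Binding after vaccination alone could simply reflect old immunity.

Question 3: What would justify funding an assay for a site seen only on an older strain?

Evidence for such misses is limited, so the team should first confirm increased competition in the paired sera. A matching monoclonal Fab with weaker but measurable vaccine binding would further support recall.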